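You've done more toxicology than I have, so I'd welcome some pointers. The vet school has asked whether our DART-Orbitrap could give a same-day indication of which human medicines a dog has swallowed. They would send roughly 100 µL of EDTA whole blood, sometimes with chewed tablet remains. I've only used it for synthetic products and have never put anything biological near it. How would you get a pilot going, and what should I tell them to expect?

Same-day presumptive results are realistic, especially from tablet remains.

1. Agree a target list, such as ibuprofen, naproxen, paracetamol and antidepressants, and arrange biosafety approval.
2. Extract tablets in methanol, dilute heavily and run them after blood to avoid carryover. For a direct look, try dry fragments in a folded filter paper cone, clamped shut with its tip in the stream, to keep crumbs out of the inlet.
3. Mix 25 µL blood with 100 µL cold acetonitrile containing a deuterated internal standard, centrifuge, and dry 5 µL onto mesh. Try ethyl acetate extraction if sensitivity disappoints.
4. Start with helium at 350 °C, using both polarities and MS/MS against standards.
5. Establish detection limits in blank dog blood spiked at 0.01 to 10 µg/mL, then compare early cases with LC-MS/MS.

Tell them you cannot give doses and may miss potent drugs such as amlodipine or levothyroxine. Negatives cannot exclude ingestion, and treatment shouldn't wait.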